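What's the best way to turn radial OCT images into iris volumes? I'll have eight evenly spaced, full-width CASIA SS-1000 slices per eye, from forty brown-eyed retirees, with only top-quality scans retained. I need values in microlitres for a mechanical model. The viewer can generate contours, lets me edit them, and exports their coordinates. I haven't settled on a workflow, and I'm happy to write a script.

Best answer: The step to think hardest about is deciding which pixels belong to the object. An image can be crisp overall and still have stretches where one structure fades into darkness or into its neighbour. Automatic contours tend to cut those stretches off, and no later arithmetic restores them.

For the iris, the trouble is at the root, where pigment probably blocks much of the light, and at the pupil margin, which probably gets confused with the lens. Accept the generated contours and your model will have too little tissue, particularly where the iris is anchored.

Unedited volumes are typically 3-3.5 µL too small, around 7-10%, so treat the contours as a first draft:

- On every slice, extend the root to the ciliary body junction. It needs this about nine times in ten.
- Take the inner end to the pupil margin, and the back to the outer border of the pigment epithelium.
- Get someone else to check the tracing.

Then calculate V ≈ (π/8) Σ(A × r) over all sixteen half-slices, where A is the outlined area and r is its centroid's distance from the scan axis. Working in millimetres gives microlitres. Your edited volumes should usually be a few microlitres above the automatic ones, so retrace any that come out smaller.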